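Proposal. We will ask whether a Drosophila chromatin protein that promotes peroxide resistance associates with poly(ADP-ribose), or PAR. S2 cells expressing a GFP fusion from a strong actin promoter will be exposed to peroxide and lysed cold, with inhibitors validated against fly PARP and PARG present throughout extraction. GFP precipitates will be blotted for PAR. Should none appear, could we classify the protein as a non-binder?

Review. The usual concern, that PAR will be degraded in the lysate, is covered by the validated PARG inhibitor.

My concern is that the bait protects against the very stimulus used to produce its ligand. Overproducing such a protector can weaken the response until there is nothing left to recover. Here, extra peroxide resistance might mean little PAR, and a true binder would be misclassified.

Overexpressed human CHD6 suppresses peroxide-induced PAR in this way, even when PARG is inhibited in the cells. Whether the fly protein does so needs measuring. Please begin by comparing total PAR in fusion and GFP-only cultures, with and without peroxide, under PARG inhibition. Keep the immunoprecipitation if induction is similar. If the fusion largely abolishes it, pass extracts from unstressed cells over immobilized biotin-PAR for two hours at 4°C and probe for GFP. A binder should appear on PAR beads but not biotin-only beads, with GFP alone on neither. A negative counts only alongside successful capture of a known binder.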